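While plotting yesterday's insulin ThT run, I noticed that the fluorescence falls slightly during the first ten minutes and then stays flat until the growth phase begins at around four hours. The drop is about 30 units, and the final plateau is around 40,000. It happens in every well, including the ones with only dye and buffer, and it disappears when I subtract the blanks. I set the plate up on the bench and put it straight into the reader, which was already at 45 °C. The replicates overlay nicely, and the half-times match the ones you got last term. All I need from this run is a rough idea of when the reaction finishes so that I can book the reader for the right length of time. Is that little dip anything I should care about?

No, that dip is just the plate warming from room temperature to 45 °C. ThT fluorescence falls as temperature rises, and ten minutes is a normal settling time. It appears in the dye-only wells, subtracts out and is less than 0.1% of your final signal, so it won't affect your timing.

For the booking, take the time at which the slowest replicate reaches its plateau and add an hour or two for variation between runs.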